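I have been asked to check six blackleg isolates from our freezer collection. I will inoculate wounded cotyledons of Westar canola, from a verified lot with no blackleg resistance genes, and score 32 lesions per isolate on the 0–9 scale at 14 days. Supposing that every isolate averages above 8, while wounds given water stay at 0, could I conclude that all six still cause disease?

The obvious worry is that wounding alone damages the tissue, but clean water controls would dispose of that.

What makes me pause is that I would be judging every isolate on a single old laboratory stock. Such stocks have peculiarities that get credited to whatever is being tested. In blackleg typing, a Westar-derived background can weaken the response conferred by LepR1, so that an avirulent isolate scores 7 or 8 and seems to have defeated the gene.

That error needs a resistance gene whose response can be weakened. My seedlings have none, and I am making no claim about overcoming one. They are meant to be susceptible, and spreading lesions would show just what I want to know.

I will run the test on Westar as planned. If the scores come out that way, I will record all six isolates as pathogenic on susceptible canola cotyledons.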